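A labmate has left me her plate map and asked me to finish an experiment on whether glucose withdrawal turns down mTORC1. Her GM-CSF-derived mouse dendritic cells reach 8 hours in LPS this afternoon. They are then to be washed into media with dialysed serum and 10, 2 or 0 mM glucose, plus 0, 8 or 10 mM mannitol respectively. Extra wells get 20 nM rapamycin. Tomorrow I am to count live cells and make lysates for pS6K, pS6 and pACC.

Before starting, I want to be sure that the deprived wells will really be deprived. The case to worry about is a replacement sugar that sustains the energy supply. Galactose does this in LPS-treated dendritic cells: respiration picks up, AMPK never engages, and mTORC1 looks indifferent to the missing glucose.

Her map makes up the difference with mannitol. These cells do not use it as a meaningful fuel, so it just holds osmolarity constant. The series is therefore an ordinary glucose titration, and I will follow it as written.

Today I will wash thoroughly to avoid carrying over old medium, then add the three media and the rapamycin control. After roughly 20 hours I will take the live counts, lyse on ice with phosphatase inhibitors, and load all conditions on the same gel.

Weaker pS6K and pS6 with stronger pACC in healthy cells will mean that withdrawal turns mTORC1 down while activating AMPK. The 2 mM wells will give her a rough idea of how far glucose has to fall.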